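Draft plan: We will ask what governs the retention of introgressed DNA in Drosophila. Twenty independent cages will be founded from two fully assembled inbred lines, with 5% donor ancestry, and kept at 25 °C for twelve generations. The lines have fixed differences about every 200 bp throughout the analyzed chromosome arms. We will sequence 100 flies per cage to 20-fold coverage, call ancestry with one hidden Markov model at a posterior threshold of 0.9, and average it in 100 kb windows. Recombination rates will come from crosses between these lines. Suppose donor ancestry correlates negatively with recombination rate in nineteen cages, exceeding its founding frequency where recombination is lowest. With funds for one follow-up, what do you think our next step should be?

Nineteen of twenty independent cages agree, so drift is a poor explanation. Donor ancestry also rises above five percent where recombination is lowest. Simple purging of harmful donor alleles would remove the most ancestry there, which is the opposite of this pattern.

The ancestry caller could manufacture a negative correlation by missing short tracts in highly recombining regions. After only twelve generations, though, tracts should typically span megabases and contain thousands of fixed differences, each read about twenty times. Sensitivity should have saturated at far shorter lengths, so changing the 0.9 threshold or the window size ought to do little. Missed tracts would not explain a rise above the founding frequency either. Two complete assemblies limit reference bias, and the recombination map comes from these very lines. I would not spend the money on validating the measurements.

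Selection favoring long donor blocks is therefore the likely cause, but it could work in two ways. The donor may simply carry better alleles for these cages. Alternatively, each inbred line may carry its own recessive harmful alleles, so that long heterozygous blocks mask the defects of both. Low recombination would preserve either advantage.

The founding proportion is what makes these explanations look alike. At five percent, nearly every donor block sits in a heterozygote, where it gains the benefit of masking and rarely exposes its own defects. As it becomes common, that advantage should shrink and then reverse. At ninety-five percent donor, masking would favor the rare recipient blocks, whereas generally superior donor alleles would keep pushing them out. Running the existing cages longer might reveal a plateau, but slowly and ambiguously.

I would fund the reciprocal experiment, founding replicate cages with five percent recipient ancestry under the same temperature, duration and analysis. As a precaution, I would keep the maternal cytoplasm the same as in the original cages. I expect recipient ancestry to rise in the same low-recombination regions, indicating an advantage of being rare and heterozygous, while a decline would point to donor superiority. I am moderately confident in that forecast and quite confident that this is the most informative next step.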